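Why would an immunologist deliberately weaken an antigen? A protein crowded with small chemical tags favours tag-specific B cells so heavily that deleting a gene which restrains their dominance changes almost nothing. With fewer tags, the effect appears. Any measurement pressed against its limit can hide large changes in what controls it.

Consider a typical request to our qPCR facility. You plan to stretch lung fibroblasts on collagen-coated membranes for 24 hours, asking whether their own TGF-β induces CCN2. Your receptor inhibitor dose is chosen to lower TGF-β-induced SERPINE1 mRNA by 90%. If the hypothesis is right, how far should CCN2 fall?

You would be predicting one response from another without knowing whether either has room to move. Abundant TGF-β could hold CCN2 at its limit, as crowded tags do for B cell dominance, though here the hidden change would be a decrease. CCN2 might therefore fall a long way or not at all, even if TGF-β is essential.

Genes sharing a receptor can saturate at very different doses, so we recommend calibrating on CCN2 itself. Measure its 24-hour response to TGF-β, diluting down to baseline. Against a fully inducing dose that covers plausible endogenous exposure, seek a nontoxic inhibitor concentration that nearly abolishes CCN2 induction. Then submit vehicle, stretched and TGF-β-treated samples, each with and without inhibitor. Unless that last pair shows CCN2 blockade, report a negative stretch comparison as inconclusive.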